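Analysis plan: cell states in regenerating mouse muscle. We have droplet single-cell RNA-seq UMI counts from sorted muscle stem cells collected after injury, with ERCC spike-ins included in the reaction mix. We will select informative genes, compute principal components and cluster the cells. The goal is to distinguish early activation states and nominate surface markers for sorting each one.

UMI counts arise by random molecule capture, leaving endogenous technical noise nearly Poisson at a given depth. ERCCs can be much noisier, so a curve fitted to them could discard markers before clustering.

We will drop ERCCs, then total each cell's counts, N. For gene counts k across n cells, we will calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Genes whose V/M clearly exceeds values simulated from Poisson(NM) will enter clustering.

Because evidence across laboratories is mixed, we will first confirm that weakly expressed genes follow V = M.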